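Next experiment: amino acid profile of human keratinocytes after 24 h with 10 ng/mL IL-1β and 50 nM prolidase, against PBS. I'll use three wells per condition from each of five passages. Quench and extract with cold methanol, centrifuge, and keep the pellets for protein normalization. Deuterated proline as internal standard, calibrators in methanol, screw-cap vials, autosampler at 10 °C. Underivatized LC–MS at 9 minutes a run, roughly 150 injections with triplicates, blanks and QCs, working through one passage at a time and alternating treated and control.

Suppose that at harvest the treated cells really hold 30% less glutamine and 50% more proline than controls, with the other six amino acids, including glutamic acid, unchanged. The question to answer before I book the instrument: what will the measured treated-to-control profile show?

The queue lasts about 22.5 hours, so changes in the vials deserve consideration. Glutamine can cyclize or deamidate, and methanol can esterify carboxyl groups, but these reactions are slow at 10 °C without added acid. Screw caps limit evaporation. Alternating samples also keeps treated and control injections close together, so even a 10% daily loss would shift their ratio by under 1%.

Prolidase could keep releasing proline after harvest, but cold methanol and centrifugation largely inactivate and remove it. At roughly 3–5 µg/mL of medium, its carryover adds negligibly to the protein pellet. Residual medium could dilute the glutamine difference, which the usual quick rinse before quenching prevents.

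Deuterated proline corrects proline well but will not track ion suppression of every other amino acid against methanol calibrators. That can bias absolute concentrations, although similar cell extracts should share nearly the same bias, leaving their ratios intact.

The measured profile should therefore show glutamine at about 0.7 times control, proline at about 1.5 times control, and the other six, including glutamic acid, near 1.0. The instrument can be booked for about a day as planned.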